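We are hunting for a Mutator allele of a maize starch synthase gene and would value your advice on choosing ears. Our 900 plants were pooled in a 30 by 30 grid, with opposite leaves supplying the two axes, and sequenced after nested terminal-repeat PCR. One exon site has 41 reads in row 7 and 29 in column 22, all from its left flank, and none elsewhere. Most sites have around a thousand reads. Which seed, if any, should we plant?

Read counts like these arise because each junction's repeat variant and flank set its efficiency, and PCR compounds the differences. Real insertions are often faint or one-ended, yet recur consistently across pools. Rejecting yours for low depth or a missing right flank could waste a good allele. Sum the ends, normalize by pool totals, and check that only row 7 and column 22 exceed the background in unrelated pools. Since opposite leaves should not share a somatic insertion, plant the ear from that intersection, and genotype the seedlings to confirm inheritance.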